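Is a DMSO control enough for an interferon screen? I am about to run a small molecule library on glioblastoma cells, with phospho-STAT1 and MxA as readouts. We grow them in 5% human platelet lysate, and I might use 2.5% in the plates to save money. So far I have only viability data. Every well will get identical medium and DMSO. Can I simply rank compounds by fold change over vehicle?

Best answer: Not yet, because platelet lysate can switch on IRF3, IFN-β and MxA by itself. Your DMSO wells could already be stimulated, making real hits look weak, and 2.5% still triggers signalling. Grow some cells in heparin-free 10% fetal bovine serum (FBS) for two or three passages. Then measure untreated phospho-STAT1, IFN-β and MxA beside cells left in lysate, normalising both to FBS. Screen in FBS when that baseline stays low. This rests on a single line and lysate product, so if both media give equally low baselines and similar responses, you can keep yours.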